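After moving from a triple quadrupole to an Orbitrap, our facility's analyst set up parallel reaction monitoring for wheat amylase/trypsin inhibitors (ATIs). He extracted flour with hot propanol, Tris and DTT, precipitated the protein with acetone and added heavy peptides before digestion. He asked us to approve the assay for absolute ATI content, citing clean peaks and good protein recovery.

Approval should wait, because higher resolution cannot restore protein lost during preparation. His workflow can capture almost all bulk protein while under-recovering the salt-soluble inhibitors 0.19, 0.53 and WASI, with no gain in CM types. Heavy peptides do not correct this.

Expect higher totals from two 30-minute, room-temperature extractions of 50 mg flour, each in 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8). He should dry the pooled supernatants for digestion, omitting acetone. Not every laboratory sees this ranking, so his validation should compare both preparations in replicate, inhibitor by inhibitor.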